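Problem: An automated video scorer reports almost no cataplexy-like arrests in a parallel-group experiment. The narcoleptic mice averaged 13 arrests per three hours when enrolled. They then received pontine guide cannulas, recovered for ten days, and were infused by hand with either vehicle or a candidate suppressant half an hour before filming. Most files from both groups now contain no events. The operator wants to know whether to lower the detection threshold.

Check some video by eye before changing anything, because the zeros may be real. Pontine cannulation plus a recent vehicle infusion can remove about 95% of arrests, whereas intraperitoneal saline leaves them near baseline. Plan on fewer than one per control session. That can reveal a large increase but hardly any suppression, so neither credit the drug with the fall nor declare it inactive. The evidence is thin, so record pilot mice before surgery, after recovery and after vehicle. Retest suppression once you have raised the vehicle rate, perhaps through habituation, although that remedy is untested.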